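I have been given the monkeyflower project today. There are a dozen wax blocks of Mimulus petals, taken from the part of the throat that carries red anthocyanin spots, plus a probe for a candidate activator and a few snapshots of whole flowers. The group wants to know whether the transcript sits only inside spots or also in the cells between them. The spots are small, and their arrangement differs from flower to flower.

I need to know which cells in each slice were red, and the snapshots will hardly tell me which tiny spots the blade crossed. My instinct says that the alcohols have already stripped the colour. Yet in snapdragon it can come through embedding and disappear only from dewaxing onwards. That is a qualitative observation in another species, so I will test one of our blocks by viewing a dry, unstained section in its wax.

If I see crisp red epidermal patches with clear gaps, repeated in the next section, I will photograph all the sections before removing any wax. I want overviews and close-ups at one exposure and white balance, with slide positions noted and focus checked while I can still repeat them.

Afterwards I can hybridize, image those fields again and register them on veins. Extra landmarks will give my error, and a sense probe will reveal misleading residue. I will outline spots and signal separately across several flowers, checking fine distances against fresh tissue.

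If the trial is blank or blurry, I will collect new petals and photograph them with orientation notches before fixing.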